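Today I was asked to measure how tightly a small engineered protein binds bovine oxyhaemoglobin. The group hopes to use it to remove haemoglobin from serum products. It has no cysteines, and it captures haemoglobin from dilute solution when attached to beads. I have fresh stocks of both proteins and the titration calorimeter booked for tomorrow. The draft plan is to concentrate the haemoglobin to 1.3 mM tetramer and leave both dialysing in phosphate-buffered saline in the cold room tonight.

Oxyhaemoglobin slowly autoxidises, producing superoxide and peroxide, so a titration reflects how the sample was stored as well as what it can bind. At millimolar concentration, one night without reductant can be enough to erase a low-micromolar interaction, even at 4 °C. Damage to surface residues is the probable reason. The beads do not reassure me, since that haemoglobin was dilute, and a normal visible spectrum would only tell me about the haem.

The change that matters is therefore tonight's buffer. I will add 70 μL of neat β-mercaptoethanol per litre just before use, giving 1 mM, and dialyse both proteins against a large excess at 4 °C. The binder has no disulphides to lose. I must save dialysate for dilutions and blanks.

Tomorrow I will inject 1.3 mM tetramer in 2 μL portions into 150 μM binder at 25 °C. I will subtract a complete haemoglobin-into-dialysate series before fitting, because tetramers dissociating on dilution give their own signal. One binder per αβ dimer would appear as 0.5 tetramers per binder.

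As a cross-check, I will gel-filter fresh portions of both proteins into the same plain buffer and promptly inject 600–800 μM binder into 20–40 μM haemoglobin, subtracting a binder-into-buffer run. Solubility may stop me reaching saturation, and I would accept affinities within about twofold.

If I see only background, I will test the haemoglobin with a known binder first. After that I can change the temperature, in case the enthalpy is near zero, and repeat the bead assay with these samples.

The case for the reductant is qualitative and comes from a single receptor system, with the oxidation inferred. To learn whether our bovine pair needs it, I will dialyse spare portions without it in a separate beaker and titrate those too.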